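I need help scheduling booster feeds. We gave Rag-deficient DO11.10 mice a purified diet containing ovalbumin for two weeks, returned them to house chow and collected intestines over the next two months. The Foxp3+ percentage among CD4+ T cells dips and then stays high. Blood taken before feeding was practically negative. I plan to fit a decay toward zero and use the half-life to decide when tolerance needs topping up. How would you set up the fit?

Start by measuring intestines from age-matched mice that undergo the same diet changes without ovalbumin. Your curve should decay toward their values. In this line, the gut Treg percentage can be above wild type with no ovalbumin exposure, even though the thymus makes essentially none and the spleen holds very few. Negative blood cannot exclude that. Your plateau may be background, and fitting toward zero would then inflate the half-life and delay the booster.

The evidence is limited and not all laboratories see this, so let those controls decide. Then proceed as follows.

1. Remove the diet switch in the repeat. Keep one cohort on purified casein diet from before weaning and another on chow, each with fed and unfed groups. Purified diet lessens the background without eliminating it, so returning to chow may have raised yours.

2. Count Tregs in each tissue at each time. Percentages also move when other T cells expand or die.

3. Validate any control population by confirming the transgenic receptor, absence from the thymus and reduction on purified diet. Do not try to gate it away as "thymic" using Helios or Neuropilin-1. It can resemble thymic Tregs by both and by DNA demethylation, and CD101 is not decisive either.

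4. Calculate the excess count, E(t) = fed count − matched control count. If it declines roughly exponentially, fit E(t) = E(0) × exp(−kt), carrying through the uncertainty in both groups. The half-life is ln(2)/k.

5. Recognize that this excess includes any expansion of earlier Tregs. To follow converted cells specifically, transfer sorted naive Foxp3-negative cells into congenically marked recipients, again with unfed controls.

6. Challenge separate groups with ovalbumin at several intervals after withdrawal. Background Tregs can be plentiful without preventing skin inflammation, so a lasting plateau does not demonstrate lasting tolerance.

Schedule the booster before protection fades, using the corrected half-life to choose which intervals to test.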